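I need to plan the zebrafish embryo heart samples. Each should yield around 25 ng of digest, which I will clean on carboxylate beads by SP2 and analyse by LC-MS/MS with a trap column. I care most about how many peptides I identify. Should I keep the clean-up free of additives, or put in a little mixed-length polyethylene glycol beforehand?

The nanogram input is what matters. At that scale, Arabidopsis digests run through a trap lose identifications with plain SP2, yet beat even unprocessed digest when 0.01–0.1% mixed PEG goes in first. Zebrafish needs its own check.

I'll mix equal parts PEG 200, 400, 600, 3000, 4000 and 8000, dose 25 ng portions at 0, 0.01 and 0.1% before SP2, and include unprocessed digest, keeping vial additives identical. If identifications and signal rise without broader peaks, I'll take PEG at the lowest fully effective dose.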